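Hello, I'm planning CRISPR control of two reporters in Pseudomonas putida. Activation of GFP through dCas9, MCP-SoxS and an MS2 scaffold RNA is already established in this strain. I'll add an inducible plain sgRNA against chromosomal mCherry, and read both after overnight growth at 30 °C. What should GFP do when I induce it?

Most people would ask whether SoxS works outside E. coli, but your established activation answers that.

I'd look at the new demand on a fixed supply. Whatever occupies a shared partner leaves less for its original user. In binding assays, for instance, abundant random DNA can wipe out a labelled probe's signal, possibly by soaking up the protein.

Your sgRNA could soak up dCas9, so I suspect GFP will fall, mimicking regulation by your repressor. In E. coli, plain sgRNA can suppress activation and appears to outcompete the MS2 guide. Even there reports conflict, and your species may differ.

To find out, induce a targetless sgRNA and watch GFP. If it drops, put both guides on the same MS2 scaffold, aiming the repressor downstream of mCherry's promoter. That position represses in E. coli despite recruiting SoxS. Confirm it in your strain, then repeat the targetless test.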